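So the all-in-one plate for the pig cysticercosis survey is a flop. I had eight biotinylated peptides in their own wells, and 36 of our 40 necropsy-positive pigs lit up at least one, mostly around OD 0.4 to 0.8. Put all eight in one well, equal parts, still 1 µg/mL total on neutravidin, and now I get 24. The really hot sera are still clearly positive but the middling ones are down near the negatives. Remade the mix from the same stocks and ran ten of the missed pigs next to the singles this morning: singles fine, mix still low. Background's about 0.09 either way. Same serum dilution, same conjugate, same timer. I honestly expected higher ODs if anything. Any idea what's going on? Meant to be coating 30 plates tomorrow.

Your mix most likely spreads each peptide too thin. Each now has about an eighth of the surface, so a pig recognizing only one or two loses most of its target, while hot sera have enough titer or breadth to cope. With identical peptides farther apart, antibodies probably also hold on by one arm and wash off, so a mix typically reads below the best single even with antigen in excess. This morning's repeat makes a mixing slip or dead stocks unlikely. Uneven competition, such as free biotin in one stock, could be adding to it.

Hold off on the 30 plates until you've run one pilot with the ten missed pigs and several negatives, with singles alongside:

- Coat the relevant singles at 0.125 µg/mL, topped up to 1 µg/mL with a nonreactive biotinylated peptide. If they fall like the mix, dilution is enough to explain it. If they hold, the other peptides are crowding them out or interfering.
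- Try the full mix at 4 and 8 µg/mL total. This will only rescue it if the neutravidin has spare sites, and it may already be full.
- Try pools of two or three at 1 µg/mL total, using your existing data to pick the fewest, strongest peptides that cover the 36 pigs, discounting hits near the cutoff.

Two small pools are your best shot at saving wells, but results vary between assays, and even a pair can lose positives. Peptide capture takes only an hour or two, so you could still coat tomorrow afternoon. Check the winner against all 40 positives and your negatives, and reset the cutoff for each pool. If it still loses pigs, use the best singles in separate wells.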